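A target can seem scarce or unresponsive simply because something stands between it and the reagent.

In whole flatworms, fluorescent RNA probes stain deep cells poorly. A clearing solution brightens the interior, possibly by removing lipids and loosening the fixed tissue, although the cells contain no more RNA than before.

Likewise, a reagent that attacks a transporter's inward-facing cysteine may inhibit binding only partly, because too little crosses the cell membrane. Enough detergent reveals the full effect. Both measurements partly report access.

**Exercise**

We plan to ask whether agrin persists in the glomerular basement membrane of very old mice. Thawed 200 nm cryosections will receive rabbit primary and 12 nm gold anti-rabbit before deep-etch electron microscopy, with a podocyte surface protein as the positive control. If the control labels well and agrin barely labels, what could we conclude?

**Solution**

The matrix encloses agrin as tissue encloses the worm's deep cells, and it probably hinders bulky gold. The exposed control never faces that obstacle. Even normal basement membrane can label sparsely despite good fluorescence, so we could not infer loss with age.

Unlike the earlier barriers, this one is the structure being mapped, so leave it intact and use three layers. Follow the primary with unconjugated goat anti-rabbit IgG, initially for two to three hours, then gold anti-goat at about 1:15 for two hours, washing between layers. Block with IgG-free BSA. Include no-primary and no-bridge controls, and compare particles per membrane length with identically labelled young kidney.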